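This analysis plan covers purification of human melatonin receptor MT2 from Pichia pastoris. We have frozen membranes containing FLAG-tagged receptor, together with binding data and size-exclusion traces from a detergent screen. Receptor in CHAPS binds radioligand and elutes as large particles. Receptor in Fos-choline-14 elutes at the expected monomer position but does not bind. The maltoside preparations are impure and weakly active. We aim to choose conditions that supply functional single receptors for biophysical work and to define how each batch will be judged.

Binding and monomeric size are separate properties, and a detergent that protects binding need not be the one that forms the micelles. We will therefore use Fos-choline-14 to disperse the receptor and add only 0.1% CHAPS, about a fifth of its critical micelle concentration. Fos-choline-14 will match or exceed CHAPS by weight throughout purification. Shifting toward mostly CHAPS would seem gentler, but tends to restore oligomers that a binding assay alone would pass.

1. The base buffer will contain 50 mM HEPES (pH 7.4), 500 mM NaCl and 1 µM of an MT2 ligand, plus one part cholesteryl hemisuccinate per ten parts detergent by weight.
2. Membranes at 2 mg/mL protein will receive 0.25% Fos-choline-14, 0.1% CHAPS (both w/v) and 1 mM PMSF for five minutes at room temperature. We will clarify at 100,000 × g for 45 minutes.
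3. Anti-FLAG and size-exclusion chromatography will both use 0.1% Fos-choline-14 with 0.1% CHAPS. Monomer fractions will be accepted only after negative-stain microscopy confirms their size.
4. For saturation binding, aliquots will be diluted into 0.1% CHAPS and 0.01% cholesteryl hemisuccinate, incubated with radioligand, precipitated with gamma globulin and PEG, and filtered.
5. We will report the apparent active fraction as Bmax (pmol/mg) × mass (kDa) / 1,000,000. A value near one tenth would be unsurprising.
6. Any optimization will vary CHAPS at constant Fos-choline-14. We will select the least CHAPS that maintains binding in the monomer pool.
7. Affinities will be judged against mammalian membranes, since yeast membrane values can be ten to a hundred times weaker. After nanodisc reconstitution, we will compare agonist-driven G protein nucleotide exchange with empty-disc controls.

This recipe rests on MT1 alone and on few mixtures, which do not distinguish detergent ratio from absolute CHAPS concentration. We will treat it as provisional until steps 3 to 5 support it for MT2.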